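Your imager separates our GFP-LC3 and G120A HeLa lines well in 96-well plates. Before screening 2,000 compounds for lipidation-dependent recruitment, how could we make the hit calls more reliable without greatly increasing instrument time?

I'd screen all 2,000 compounds once in the GFP-LC3 line, then spend the replicates and G120A imaging on the hits. At 80 compounds per plate, that is 25 plates. Retesting the top 60 in duplicate in both lines adds only three.

Use the other 16 wells for matched DMSO and positive controls, spread across the plate if possible. Monensin at 50 to 100 µM for an hour suits single membrane recruitment, while 250 nM Torin 1 for two to three hours suits canonical autophagy. First run a control plate on two separate days, aiming for a Z′ around 0.5 or better between treated and vehicle wells, since that is the separation your screen relies on.

Add Hoechst and collect enough fields for roughly 300 cells per well. Score punctate GFP as a fraction of total cellular GFP, normalize within each plate, and start with a robust z score above three. Flag cell loss, rounding and unusual brightness from the same images, and check plate maps for edge effects.

Call a hit when it repeats in WT and leaves G120A diffuse, which removes most aggregation and fluorescence artifacts, then run dose responses. Lysosomal inhibitors will also pass, so follow up with a flux assay. Fixing the plates keeps treatment times equal and lets you image whenever there is a free slot.

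Before calling your best hits lipidation-dependent, test both reporters in ATG5 knockout HeLa, since G120A may stay diffuse simply because endogenous lipidated LC3 outcompetes it. How often compounds behave this way is unknown. Give each line its own DMSO baseline, as knockouts accumulate p62 aggregates. Loss of the response supports dependence, while recruitment of both reporters to membranes means lipidation is dispensable.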